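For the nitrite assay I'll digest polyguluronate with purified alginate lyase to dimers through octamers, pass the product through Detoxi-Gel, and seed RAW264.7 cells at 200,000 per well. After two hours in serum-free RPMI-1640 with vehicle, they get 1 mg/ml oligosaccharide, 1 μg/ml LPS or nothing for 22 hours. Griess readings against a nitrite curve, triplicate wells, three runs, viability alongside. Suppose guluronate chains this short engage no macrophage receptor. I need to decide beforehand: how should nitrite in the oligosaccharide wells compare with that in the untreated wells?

Besides the sugar itself, the treated wells receive whatever accompanies it, and endotoxin from the alginate or bacterial lyase is the main candidate. Untreated wells would not cancel that contribution. Appreciable nitrite generally requires LPS at roughly nanograms per millilitre, or about one part per million of this preparation. Crude material could exceed that, but the enzyme is purified and the product passes through polymyxin resin, which typically removes most endotoxin. Serum-free medium also lacks added LPS-binding protein, reducing sensitivity to traces. Enough carryover to give a substantial signal is therefore unlikely, although an endotoxin assay would be sensible if a rise appeared.

The sugar could also alter the medium or the reading. However, 1 mg/ml amounts to only about 5 mM uronate residues, adding a few milliosmoles to nearly 300. The unsaturated ends produced by the lyase absorb near 235 nm, far from the Griess reading at 540 nm, and the viability measurement would reveal cell loss.

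If these chains engage no receptor, nitrite in the oligosaccharide wells should be essentially the same as in untreated wells, both near the bottom of the standard curve at roughly a few micromolar or less, while LPS gives a clear increase.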